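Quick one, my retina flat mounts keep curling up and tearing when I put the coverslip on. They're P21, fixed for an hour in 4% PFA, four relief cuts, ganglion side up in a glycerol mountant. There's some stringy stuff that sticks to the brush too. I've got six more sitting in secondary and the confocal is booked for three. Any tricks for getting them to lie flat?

The stringy stuff is almost certainly vitreous, which pulls the retina into a cup and snags your brush. After washing out the secondary, put each retina in PBS under the dissecting scope and peel it away with fine forceps, gripping only the strands. Trim any remaining ciliary body too, since that rim holds the curl.

Deepen your four cuts to about two thirds of the way to the optic nerve head, and add a short cut to any petal that still cups. Transfer with a cut-off plastic pipette, ganglion side up, unfold the petals in the drop, and wick away the PBS so they settle onto the glass without drying out.

The tearing is probably the coverslip crushing or dragging the tissue. Support it on spacers, such as strips of No. 1 coverslip or a couple of layers of tape. Put the mountant on the coverslip, lower it slowly without pressing or sliding, and tack the corners with nail polish.

Try one first. If it still curls, flatten the rest photoreceptor side down on black nitrocellulose filter and mount them filter and all. Allow about ten minutes each, and keep the others in PBS in the dark. Next time, remove the vitreous at dissection, which also helps antibody penetration. Your fixation is fine.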